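Isotopic TMAB tags are supposed to let a mass spectrometer compare peptide amounts between digests. According to my reading, contaminants in them can also modify tyrosine, histidine and cysteine. The expected peptide drops unevenly between samples, imitating or concealing enzyme cleavage.

Amplifying excised DNA repair fragments can also generate impostors. Some polymerases probably prime at internal stretches resembling the adapter, giving shortened reads that align perfectly but misplace the cut. Each method makes its own variants at the expense of the true picture.

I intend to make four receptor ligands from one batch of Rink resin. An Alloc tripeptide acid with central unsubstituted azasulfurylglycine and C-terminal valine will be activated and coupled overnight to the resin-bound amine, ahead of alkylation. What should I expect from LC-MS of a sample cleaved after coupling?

My coupling reagent, like the tag or polymerase, meets a substrate with more than one way to react, so I anticipate less target and extra species. Specifically, these fragments can transfer just their N-terminal residue, probably via deprotonation of the sulfonyl-bound hydrazide nitrogen. My largest peak may be 193 Da light, although evidence on proportions is thin.

Filtering data helps those other methods, but I need the material itself. I will protect that nitrogen with Fmoc-OSu (1.2 equivalents) and carbonate before cleaving the Alloc fragment's tert-butyl ester. Then I will couple with 1.25 equivalents each of acid, DIC and HOBt, cap, and remove Fmoc only when ready to alkylate.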